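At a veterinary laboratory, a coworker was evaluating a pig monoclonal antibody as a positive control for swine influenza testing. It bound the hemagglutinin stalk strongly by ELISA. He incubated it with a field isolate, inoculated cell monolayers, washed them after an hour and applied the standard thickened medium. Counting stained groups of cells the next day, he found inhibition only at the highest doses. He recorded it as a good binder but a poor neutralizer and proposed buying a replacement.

His verdict is premature, because the plates tested only what the antibody could do before the wash. Any virus that got into a cell was then free to spread. Stalk antibodies can suppress that later stage, perhaps because the stalk is easier to reach on infected cells, and missing it can cost severalfold to more than tenfold in apparent potency.

The evidence for this is slim and comes from human strains, so he needs a direct check with his own reagents. He should set up three arms together, each in triplicate: antibody at every stage, antibody only in the overlay, and his original procedure. Overlays in the first two must contain the full test concentration, and the third series should reach about 100 times the expected continuous-exposure EC50. He should count foci of five or more cells, fit the curves, and divide each EC50 by that of the first arm.

A large ratio for his original procedure means that the schedule made the antibody look poor. An overlay-only ratio indistinguishable from one means he can also stop preincubating.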